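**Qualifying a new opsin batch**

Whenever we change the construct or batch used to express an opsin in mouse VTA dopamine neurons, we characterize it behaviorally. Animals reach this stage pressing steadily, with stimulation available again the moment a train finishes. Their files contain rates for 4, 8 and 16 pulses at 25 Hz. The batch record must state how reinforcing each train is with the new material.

1. Compare uncued pressing with a 1 s lockout from train offset, because continuous access can drive weak and strong trains to the same speed limit.
2. Pilot 0, 1, 3, 10 and again 0 s, because findings differ across labs. Three seconds can suppress mice, while rats can sustain 20 s intervals.
3. Extend the wait if all rates remain high, and cut it if all crash, since either extreme conceals differences.
4. Try ratios of 5–10 cautiously. They can separate frequencies in rats, but may not separate durations and could collapse responding.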